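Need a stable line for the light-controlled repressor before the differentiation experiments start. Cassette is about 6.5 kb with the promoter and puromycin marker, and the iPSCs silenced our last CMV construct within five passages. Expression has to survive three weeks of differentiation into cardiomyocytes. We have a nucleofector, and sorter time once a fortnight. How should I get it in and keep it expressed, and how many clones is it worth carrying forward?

I'd knock the cassette into AAVS1 with Cas9 and drive the repressor from CAG, which holds up much better than CMV through cardiac differentiation. Your 6.5 kb is manageable, even if the promoter swap adds a little. Use homology arms of about 800 bp, and ideally express puromycin resistance from a splice acceptor and 2A, which enriches for correct targeting.

- Nucleofect about a million healthy cells with Cas9 RNP and 2 to 5 µg of endotoxin-free donor. Use ROCK inhibitor for the first day or two.
- Start puromycin after about 72 hours, usually at 0.25 to 0.5 µg/ml according to your kill curve, and select for a week.
- Plate sparsely and pick colonies by hand, so you aren't tied to the sorter. If you prefer sorting, nucleofect about two weeks before your slot and deposit single cells into medium with CloneR or CEPT.
- Screen about 24 clones by PCR across both junctions and for the unedited allele and plasmid backbone. Check copy number by ddPCR or qPCR.
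- Freeze six good clones early, and check karyotype (including 20q11.21 gain), pluripotency and light response.

Carry three clones into experiments, alongside the parental line, so that you can distinguish repressor effects from clonal quirks. Allow two to three months overall.

Even AAVS1 can silence, so run a pilot differentiation without puromycin and measure the repressor and cardiac troponin T by flow at day 21. A 2A-linked far-red marker makes this easy and lets you inspect cells without activating a blue-light switch. Test repression then too, since any reporter can silence independently.

CLYBL is a good second locus if AAVS1 is occupied or expression fades. If you need cells sooner or need higher expression, piggyBac with CAG and insulators or a UCOE gives a pool in two to three weeks, at the cost of variable copy number. I'd avoid lentivirus, which gives low titres at this size and often silences.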